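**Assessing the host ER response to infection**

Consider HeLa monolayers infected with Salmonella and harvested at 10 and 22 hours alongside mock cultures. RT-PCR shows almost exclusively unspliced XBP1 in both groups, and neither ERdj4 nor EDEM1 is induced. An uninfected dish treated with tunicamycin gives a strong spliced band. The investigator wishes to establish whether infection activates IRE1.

These observations leave the question open. IRE1 cuts XBP1 RNA, but RTCB must ligate it, and this enzyme can decline during infection. Meanwhile, phosphorylated IRE1 can activate JNK through TRAF2 without using its RNase. The target genes depend on splicing, and the positive control tests only uninfected cells.

The decisive addition is an early phosphorylation measurement.

1. Harvest RNA and protein at 1, 4, 8 and 20–24 hours, protecting the protein with phosphatase inhibitors. Phosphorylation can appear within an hour and then weaken.
2. Blot phospho-IRE1 (Ser724) and total IRE1. Calculate (phospho/total in infected cells) ÷ (phospho/total in time-matched mock).
3. Measure RTCB protein, phospho/total JNK and splicing in parallel.
4. Use independent IRE1 siRNAs to authenticate the band and establish whether JNK activation requires IRE1.

At each time, score IRE1 as active if phosphorylation rises beyond replicate variation, and state the splicing result separately. If both remain flat with working controls, report no detectable activation.

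Laboratories disagree about this pattern, and RTCB loss remains an unproven explanation. Check your own model's splicing capacity by adding tunicamycin to infected cells.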